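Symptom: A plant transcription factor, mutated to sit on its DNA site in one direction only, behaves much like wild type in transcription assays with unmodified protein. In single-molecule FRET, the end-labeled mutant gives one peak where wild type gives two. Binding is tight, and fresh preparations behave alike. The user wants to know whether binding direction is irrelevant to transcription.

Possible cause: The mutant still binds both ways. A dye, even at the protein's end, can destabilize one direction enough to finish off a weak mutation's work, yet leave wild type with two peaks. Without dye, that direction may remain the commoner one.

Remedy: Compare labeled and unlabeled mutant in one independent assay, such as site-specific crosslinking calibrated to distinguish the directions. If the lost direction returns without dye, labeling exaggerated the knockout. Interpret transcription using the unlabeled proportions. Collecting more FRET events cannot remove this bias.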